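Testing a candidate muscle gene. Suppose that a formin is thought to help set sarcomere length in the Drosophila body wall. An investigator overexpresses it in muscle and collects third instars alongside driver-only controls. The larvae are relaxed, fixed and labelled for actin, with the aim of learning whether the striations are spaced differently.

Animals of one instar vary in size, and larger ones generally have longer sarcomeres. Simple means thus confuse growth with gene function. Measure one identified muscle under uniform pinning, and compare larval averages using only fibres within a preset length range common to both genotypes, for example 400–500 µm. Because experience differs between laboratories, first verify the trend and range with a pilot plot of sarcomere against fibre length. Body shape and activity also contribute. Avoid the Tubby marker, which shortens sarcomeres, and assess locomotion, since diminished contraction can lengthen them.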